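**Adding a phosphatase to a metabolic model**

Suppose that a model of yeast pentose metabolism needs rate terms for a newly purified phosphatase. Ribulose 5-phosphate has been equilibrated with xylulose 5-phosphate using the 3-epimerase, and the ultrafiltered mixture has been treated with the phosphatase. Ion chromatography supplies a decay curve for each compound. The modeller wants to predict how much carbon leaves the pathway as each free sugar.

Begin by establishing whether the filtrate still epimerises. Add fresh ribulose 5-phosphate, omit the phosphatase, and monitor the isomer ratio for as long as the assay lasted. The addition is essential because an equilibrium mixture stays unchanged whether or not a catalyst is present. If the ratio relaxes, eliminate the activity by another means, confirm that the sugars are intact, and test again.

Even slight carryover can feed one isomer into the other as it is hydrolysed. Fitting both decay curves could then put a nonexistent reaction into the model. How often filters fail in this way is unknown, since the evidence comes from one sugar-nucleotide system.

Next, measure free ribulose and xylulose separately, beginning early. Phosphate release cannot distinguish the two reactions. Confirm each assignment with a single isomer free of epimerase, and balance product against substrate loss, using a control without phosphatase.

Give an isomer its own rate term only when interconversion cannot explain its consumption. Until then, the curves support acceptance of at least one compound and provide no relative specificity constants.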